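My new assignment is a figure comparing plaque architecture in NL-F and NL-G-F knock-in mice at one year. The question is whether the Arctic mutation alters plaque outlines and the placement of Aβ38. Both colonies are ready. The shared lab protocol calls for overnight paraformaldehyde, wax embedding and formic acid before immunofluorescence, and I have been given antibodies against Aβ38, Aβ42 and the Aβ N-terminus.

Following that protocol, I might see smeared Aβ38 in NL-G-F and none in NL-F, and blame the mutation. Yet paraformaldehyde plus formic acid can produce both appearances. I need well-preserved plaques before I compare genotypes.

I'll choose Bouin's, since Davidson's is untested in NL-F. The recipe is 15:5:1 saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid, and I must remember that dried picric acid can explode. Brains will enter it immediately after PBS perfusion and stay for one day. A few animals per line will also contribute a paraformaldehyde hemisphere.

Once I have dewaxed 6 µm sections, I'll retrieve for four minutes with 98% formic acid and use all three antibodies, pairing Aβ38 with Aβ42. Neighbouring sections get thioflavin S and no retrieval.

My first comparison will be within each mouse, with the microscope settings locked, because the case for switching is qualitative and I should see it myself. Only then will I compare lines, using Bouin's sections. Features that come and go with fixative won't be attributed to genotype.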